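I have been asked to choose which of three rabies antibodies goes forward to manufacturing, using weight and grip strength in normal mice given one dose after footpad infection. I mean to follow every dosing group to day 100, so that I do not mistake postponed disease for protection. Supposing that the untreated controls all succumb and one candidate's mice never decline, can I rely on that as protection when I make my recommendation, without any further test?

Yes, I can, for that regimen and period. One dose can merely postpone death with some lyssaviruses, but 100 days covers both the brain surge two to three weeks after dosing and the occasional deaths out to ten weeks. Labs get different results, and this follow-up is itself the check on ours. I would need brain PCR to claim clearance, which this decision does not require. I will score each group separately to the end and recommend a candidate whose mice are still alive, strong and maintaining weight.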